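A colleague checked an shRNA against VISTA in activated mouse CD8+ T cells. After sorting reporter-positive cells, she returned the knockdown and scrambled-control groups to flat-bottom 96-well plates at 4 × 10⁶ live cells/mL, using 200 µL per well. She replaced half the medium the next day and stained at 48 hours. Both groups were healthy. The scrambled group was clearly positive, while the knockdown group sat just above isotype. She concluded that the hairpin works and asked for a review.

Her conclusion is sound. The handling step worth checking in this kind of validation is the return to culture after sorting. Activated mouse CD8+ cells replated at less than about 3 × 10⁶/mL lose surface VISTA by the next day, whichever hairpin they carry. Sparse plating of both groups can hide a real knockdown, and sparse plating of the knockdown group alone can imitate one.

She plated both groups at 4 × 10⁶/mL, however, and her feeding left the volume unchanged. The 48-hour readout also falls within the three days over which dense cultures are known to hold the protein. Her positive scrambled control confirms that the conditions supported expression. Dilution does not explain the difference, and there is no reason to request a density series or repeat the work under other conditions.

She should quantify it in the ordinary way. Subtract the isotype median from each group's VISTA median, divide the knockdown value by the scrambled value, and subtract that ratio from one. She can report this fractional reduction and proceed with the hairpin.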